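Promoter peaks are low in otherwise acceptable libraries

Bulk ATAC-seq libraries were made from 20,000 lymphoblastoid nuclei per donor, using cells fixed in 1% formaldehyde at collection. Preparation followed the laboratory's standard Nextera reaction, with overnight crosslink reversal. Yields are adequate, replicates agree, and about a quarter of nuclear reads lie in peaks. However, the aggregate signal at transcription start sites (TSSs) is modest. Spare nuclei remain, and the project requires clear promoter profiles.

The likely cause is a 37 °C incubation inherited from a native protocol. Native nuclei give better TSS enrichment at 37 °C than at 55 °C, but formaldehyde flips that order.

To correct it, tagment the spare nuclei at 55 °C for 30 minutes in a thermocycler without agitation, and reverse crosslinks as before. Enrichment should rise by a factor of about 1.5, though it may remain below native levels. Switching to Omni buffer or another equally active Tn5 is unlikely to help.

Include a 37 °C control, because this remedy has had little validation. Score both as maximum aggregate coverage near TSSs over coverage 2 kb away, and review mitochondrial content and nuclear reads in a shared peak set. An unchanged peak fraction does not mean failure. Do not judge by the proportion of sub-nucleosomal fragments.

Expect the promoter gain, and a possible CTCF gain, to come with a small enhancer loss and more mitochondrial reads, potentially half the library. Sequence deeper accordingly. If you switch, remake every donor's library at the new temperature.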